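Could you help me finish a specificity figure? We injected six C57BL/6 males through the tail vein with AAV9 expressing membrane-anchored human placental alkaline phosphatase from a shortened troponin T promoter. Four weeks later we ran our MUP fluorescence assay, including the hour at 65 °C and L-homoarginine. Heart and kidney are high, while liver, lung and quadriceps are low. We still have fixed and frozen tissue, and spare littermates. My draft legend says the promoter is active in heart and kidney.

Hold that legend, because the kidney signal is probably endogenous. Mouse kidneys can read high after heat and L-homoarginine without ever receiving vector. The supporting evidence is small and gives no value to subtract, so you need your own baseline.

1. Inject several male littermates with vehicle, match the harvest conditions, and assay all their organs beside your frozen samples. This matters most, as buffer blanks cannot reveal tissue background.

2. Calibrate slopes against placental phosphatase standards and divide by protein. Plot each organ's treated mean minus vehicle mean with its confidence interval.

3. Stain fixed tissue whole and in sections, including vehicle kidney and a known positive tissue.

4. Keep the renal claim only if kidney exceeds vehicle and staining or reporter mRNA agrees. If both groups are comparably high and unstained, omit kidney from the comparison and explain that background could conceal weak expression. Until then, label it unresolved.

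5. Run vector genome qPCR on the low organs, particularly liver. Silence supports promoter restriction only where vector arrived.

Confine the final legend to intravenous AAV9 at your dose.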